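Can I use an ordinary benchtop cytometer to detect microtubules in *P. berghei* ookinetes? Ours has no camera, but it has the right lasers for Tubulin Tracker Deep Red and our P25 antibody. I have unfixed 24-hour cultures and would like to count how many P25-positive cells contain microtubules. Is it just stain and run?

Probably not, because intact mature ookinetes appear to exclude this dye and would count as negative despite having full arrays. First incubate them with lysophosphatidylcholine at 250 µg/mL for 2 minutes and wash. Then stain at 1:2000 for 45 minutes at room temperature.

Only some become accessible, so your count gives the percentage labeled and will underestimate the percentage containing microtubules. Reports are limited and not all labs agree, so run treated and untreated tubes together, and check under a microscope that any added signal follows the ookinete periphery.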